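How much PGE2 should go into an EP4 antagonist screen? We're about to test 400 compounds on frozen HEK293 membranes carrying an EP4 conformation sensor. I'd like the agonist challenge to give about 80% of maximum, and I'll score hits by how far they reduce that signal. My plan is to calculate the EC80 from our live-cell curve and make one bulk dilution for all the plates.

PGE2 is roughly 25 times less potent at the EP4 sensor in freeze-thaw fragments than in intact cells. Your live-cell EC80 could leave very little signal to inhibit.

What labs observe does vary, so run a few wells before making that dilution. Put live cells and thawed membranes in the same buffer and albumin, on the same reader. Add ten times the live-cell EC50, then a saturating dose, and take the ratio of the first response to the second. Confirm that cells reach at least about 90% and that another addition changes neither sample. If the membranes hardly move, look at raw baselines, because more agonist won't fix an unresponsive sensor.

Antagonist affinity also drops in EP4 fragments, by around tenfold, so don't assume that your reference blocker will work at its live-cell concentration.

If both ratios are about 90%, use your planned challenge. If the membranes respond but come up short, fit a full membrane curve from 0.3 to 1,000 times the live-cell EC50, and screen at the EC80 from that fit.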